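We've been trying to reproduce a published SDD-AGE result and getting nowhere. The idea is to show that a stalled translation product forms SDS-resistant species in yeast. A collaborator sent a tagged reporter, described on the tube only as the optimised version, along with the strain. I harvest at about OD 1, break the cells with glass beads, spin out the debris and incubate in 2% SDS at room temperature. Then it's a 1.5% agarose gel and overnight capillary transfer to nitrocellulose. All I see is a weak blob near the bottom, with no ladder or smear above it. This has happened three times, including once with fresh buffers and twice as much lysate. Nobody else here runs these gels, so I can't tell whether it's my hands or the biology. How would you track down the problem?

I'd suspect the reporter first, since "optimised" could mean codon optimisation that removed a rare-codon stall. The blob is probably monomer, so some transfer is working.

1. Sequence the plasmid and compare it with the paper's, checking that the tag precedes the stall. Request the original if they differ.
2. Confirm the strain. Aggregation usually requires ltn1Δ with RQC2 intact. On ordinary SDS-PAGE, look for arrested product with a CAT-tail smear. If it's faint, fix expression first.
3. Clear at only 500 g for two minutes, since hard spins pellet aggregates. Run the resuspended pellet too.
4. Test your hands with Rnq1-GFP in a [PIN+] strain, unboiled and boiled. An unboiled smear, rather than a ladder, shows the method works.

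If only that control works, try a cellulose acetate filter trap and request the collaborator's positive cells.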